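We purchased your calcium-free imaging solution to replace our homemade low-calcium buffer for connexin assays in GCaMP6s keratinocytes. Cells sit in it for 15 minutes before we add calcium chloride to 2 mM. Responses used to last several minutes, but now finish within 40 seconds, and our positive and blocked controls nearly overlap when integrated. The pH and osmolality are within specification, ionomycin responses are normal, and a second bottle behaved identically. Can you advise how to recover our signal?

My best bet is that the new solution leaves too little calcium. In keratinocytes, add-back can give a brief spike followed by a broad wave, peaking at two to three minutes, that supplies most of the area. Too little calcium beforehand can abolish the wave, possibly by draining intracellular stores, leaving a short response like yours. Try restoring your old buffer's free calcium level, or add calcium chloride to 60 µM in a chelator-free solution, keeping the 15 minutes. Even 20 µM can be too low, though the threshold in your cells needs checking.

Check the ingredient list for EGTA or EDTA first, because either will bind that supplement and part of your 2 mM addition, releasing acid as it does so. If one is present, switch to a chelator-free base and add calcium back by exchanging into complete, pH-adjusted saline. The next suspect is magnesium, which inhibits hemichannels at the millimolar levels found in many calcium-free solutions. That would call for a formulation matching your old magnesium level. Also match glucose, since normal ionomycin responses confirm that the sensor works but say little about metabolic state.

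To separate these, run positive and blocked wells from one plating in four conditions: your old buffer, the new solution for 15 minutes, the new solution for five minutes, and the new solution with calcium restored. Record for ten minutes and look for the wave. Recovery in either of the last two points to excessive calcium depletion, so then compare 40, 60 and 100 µM and keep whichever best separates your controls. If only the old buffer works, add the new solution's magnesium concentration to it and see whether the response collapses. If the old buffer also fails, check connexin expression and your blocker stock.

Meanwhile, reintegrate your existing traces over the first 30 to 40 seconds after subtracting baseline. A window of several minutes now collects mostly noise and drift, which could be hiding a real difference, although the spike alone will probably be less sensitive. If the controls separate, confirm that window on a fresh run, ideally including cells lacking the connexin.

If these changes don't restore separation, use your homemade buffer for the opening step, and send us both its recipe and the lot numbers so we can compare formulations.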